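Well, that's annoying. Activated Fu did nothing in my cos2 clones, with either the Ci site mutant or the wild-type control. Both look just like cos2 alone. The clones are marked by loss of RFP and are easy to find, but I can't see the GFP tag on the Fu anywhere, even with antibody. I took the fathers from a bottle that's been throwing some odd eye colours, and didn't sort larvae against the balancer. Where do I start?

Start with the fathers. Most likely your larvae never got UAS-GFP-Fu or its Gal4 driver, since there is no GFP and even wild-type Ci didn't respond. This experiment doesn't yet tell you anything about the site mutant.

The odd eye colours suggest that the bottle is contaminated or has lost an insertion. Unsorted balancer larvae come next, but with a correct heterozygous father, about half should still inherit the transgene. That explains a few blank discs, but hardly a large batch. The third possibility is a missing driver on the mothers' side.

To separate these, cross several males individually to a trusted Gal4 line, and cross your driver stock to UAS-GFP. Look for fluorescence in the larvae about five days later, staining a known GFP-positive disc alongside if you need antibody. If the Fu comes from the mothers, swap the tests. PCR for the GFP-Fu junction gives a same-day check on the bottle.

Meanwhile, get a clean copy from the backup stock or its source, or rebuild from single males that pass the test. Use TM6B for a third chromosome insertion and pick non-Tubby larvae, or use a fluorescent balancer, because Curly and Stubble can't be scored in larvae. Confirm that GFP is visible and that Fu raises the reporter with wild-type Ci before scoring the mutant again.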